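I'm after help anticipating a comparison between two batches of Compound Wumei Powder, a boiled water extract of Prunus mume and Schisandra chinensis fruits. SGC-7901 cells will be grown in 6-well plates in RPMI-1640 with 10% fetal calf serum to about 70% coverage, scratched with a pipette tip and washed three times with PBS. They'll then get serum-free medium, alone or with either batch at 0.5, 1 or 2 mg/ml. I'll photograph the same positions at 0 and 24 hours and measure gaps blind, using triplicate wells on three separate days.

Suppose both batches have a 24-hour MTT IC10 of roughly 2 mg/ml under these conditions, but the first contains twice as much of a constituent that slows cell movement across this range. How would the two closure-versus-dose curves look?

Fewer cells could slow closure without any change in movement, but serum-free medium limits proliferation, and your MTT results suggest only about a 10% deficit at the top dose, with less below it. That is too small to explain substantial inhibition, and because it is matched between batches, it should not separate their curves.

These fruits also bring organic acids that the medium-only control lacks. RPMI's bicarbonate should limit the pH drop to a few tenths at most, as a rough estimate, and similar batches will share that at equal doses. It cancels less exactly when you compare 1 mg/ml of one with 2 mg/ml of the other, so the top point may be slightly lower than the constituent alone would predict. With so little toxicity, I would not expect it to dominate.

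Both curves should therefore fall from the same control value as dose rises, with the first batch showing less closure at each dose. On a log-dose axis, its curve should lie about twofold to the left: 0.5 mg/ml of the first should resemble 1 mg/ml of the second, and 1 mg/ml should roughly resemble 2 mg/ml. That does not mean twice the inhibition at each dose, and the curves will converge if the effect nears saturation.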